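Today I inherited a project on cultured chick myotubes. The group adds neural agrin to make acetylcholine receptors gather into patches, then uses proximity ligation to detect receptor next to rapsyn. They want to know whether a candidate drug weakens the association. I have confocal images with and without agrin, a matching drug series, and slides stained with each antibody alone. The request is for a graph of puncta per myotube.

Those patches make me wary of relying on a tally. If new pairs form very close together, their amplification products might merge into one bigger punctum. That explanation is untested, but with clustering proteins such as STIM1 and Orai1, spots can enlarge while their number holds steady. Even there labs disagree, so I need to find out what myotubes do.

I'll set the drug series aside and start with the plus and minus agrin controls. After tracing myotubes independently of the puncta and subtracting background, I'll fix each experiment's threshold from the single-antibody slides, confirming that unstimulated puncta remain. Analyze Particles should keep large, irregular objects whole, so watershed and shape filtering stay off.

For each myotube I need count, integrated intensity, total area and total area divided by count. Whichever distinguishes agrin treatment most consistently across cultures becomes my primary readout. Only then will I ask whether the drug reduces that response. I must also confirm that amplification times matched, because longer amplification makes bigger puncta too.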